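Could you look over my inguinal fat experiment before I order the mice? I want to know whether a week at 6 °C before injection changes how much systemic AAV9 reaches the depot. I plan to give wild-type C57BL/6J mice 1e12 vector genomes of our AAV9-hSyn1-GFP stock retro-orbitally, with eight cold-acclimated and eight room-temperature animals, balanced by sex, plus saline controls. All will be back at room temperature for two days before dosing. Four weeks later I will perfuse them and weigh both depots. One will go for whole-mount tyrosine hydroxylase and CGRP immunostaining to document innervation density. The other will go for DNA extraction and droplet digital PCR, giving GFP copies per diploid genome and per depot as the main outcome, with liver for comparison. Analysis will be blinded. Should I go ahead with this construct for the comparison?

The synapsin promoter looks odd in a fat experiment, because it should give very little GFP in adipocytes. But you are counting vector DNA. The capsid determines where the particles go, and droplet PCR will detect the GFP sequence whether or not it is transcribed. A mostly silent cassette may even help, since there should be less immune clearance of fat and liver cells expressing a foreign protein.

I did wonder whether 1e12 genomes could be enough to flatten a difference between groups. If uptake in the depot were saturated, better delivery would add nothing. That seems unlikely, because the liver takes a large share of systemic AAV9, fat receives comparatively little, and cells can hold many copies each. Your liver measurements will also help you judge whether any change is particular to fat or reflects a wider shift in distribution.

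Cold itself could mislead you by shrinking adipocytes and changing the number of stromal and vascular cells, which would move copies per diploid genome without changing total uptake. You have covered that by weighing the depots and reporting copies per depot too. The two days at room temperature should let the acute circulatory response settle, while much of the beiging and vascular remodelling should still be present at injection.

By four weeks, free vector should have cleared, and perfusion removes residual blood. Some episomes may be lost with cell turnover, so your number strictly describes vector delivered and retained, which is a reasonable measure for this question. The staining likewise describes innervation at harvest. It uses tyrosine hydroxylase and CGRP, so it does not depend on GFP labelling the nerves, and the saline animals give you a reference for any effect of the vector as well as for PCR background.

Eight per group, balanced by sex and analysed blind, is a sensible size for finding a substantial difference, though a subtle one could escape you. I am confident the construct suits the outcome you have chosen, so go ahead and order the mice.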